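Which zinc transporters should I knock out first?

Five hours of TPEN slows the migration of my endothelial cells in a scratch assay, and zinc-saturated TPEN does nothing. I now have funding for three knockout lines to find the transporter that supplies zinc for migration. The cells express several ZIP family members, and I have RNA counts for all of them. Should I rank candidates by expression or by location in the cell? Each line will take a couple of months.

Before making any line, repeat the assay with PSP-2 and copper-loaded PSP-2 beside TPEN. Your shortlist assumes that zinc is the relevant metal, and your data fit copper equally well.

TPEN has log stability constants of 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Cells hold Cu(I) tightly, but oxygen oxidises whatever TPEN picks up, trapping it and drawing more across. The direct evidence for that oxygen effect comes from buffer, but assume it can operate in your incubator. Saturating TPEN with zinc also stops it taking copper, so your control would be inactive either way.

I would proceed as follows.

1. Pilot the doses for viability, including the loaded complex. For five hours, 10 µM PSP-2 is a reasonable trial dose. Expect it to remove about half the copper in fibroblast-like cells, but verify that in yours.
2. Scratch matched wells and give them vehicle, TPEN, PSP-2, or PSP-2 preloaded 1:1 with Cu(I). You need a Cu(I)-selective chelator that gets inside cells, so don't substitute bathocuproine disulfonate.
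3. Use leftover wells for more doses or zinc-saturated TPEN. The latter only tells you whether the chelator must be empty.
4. If you can spare cells, measure copper, zinc, manganese and iron by inductively coupled plasma mass spectrometry.

Then let the outcome direct the money. If PSP-2 slows closure and its copper complex does not, copper is implicated, and the TPEN result no longer justifies a ZIP-only shortlist, although zinc could still contribute. If PSP-2 demonstrably depletes copper and only TPEN slows closure, zinc transporter knockouts become a sensible confirmation. Pair them with zinc imaging, since TPEN also removes manganese and iron. If loaded chelators slow closure, investigate effects unrelated to metal removal before committing to any gene.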